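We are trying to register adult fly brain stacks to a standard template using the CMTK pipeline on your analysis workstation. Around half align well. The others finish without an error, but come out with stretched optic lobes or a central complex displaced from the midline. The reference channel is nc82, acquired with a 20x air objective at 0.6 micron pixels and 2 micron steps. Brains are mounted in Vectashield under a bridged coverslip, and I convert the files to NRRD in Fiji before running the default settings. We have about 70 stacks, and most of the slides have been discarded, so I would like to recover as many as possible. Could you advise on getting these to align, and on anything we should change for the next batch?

Many should be recoverable. Most likely the initial affine alignment is failing, and the warp then distorts the brain to compensate. I would work in this order:

- Check voxel sizes in the NRRD headers, since conversion can lose them. An air objective also compresses depth in Vectashield, so unless your software corrected this, set z spacing to about 2.9 microns.
- Match the template's orientation and slice order, rotate each brain upright, and crop away debris, treating all channels identically.
- Run only the affine, with 6 then 9 degrees of freedom, and inspect the overlay. If it is off, try centre-of-mass initialisation or manual landmarks.
- Warp only the good affines. If distortion first appears here, coarsen the grid or increase the Jacobian constraint. For damaged or clipped optic lobes, mask them in both sample and template.

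Try this on five failures and two successes first, judging by the mushroom body peduncles and fan-shaped body, then rerun all 70 consistently. BigWarp in Fiji can rescue stubborn stacks, though not missing tissue.

For the next batch, use an oil or glycerol objective with 1 micron steps, tiling if necessary. Ramp laser power with depth to keep nc82 even, use spacers of about 0.2 mm, and keep the slides until registration is checked.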